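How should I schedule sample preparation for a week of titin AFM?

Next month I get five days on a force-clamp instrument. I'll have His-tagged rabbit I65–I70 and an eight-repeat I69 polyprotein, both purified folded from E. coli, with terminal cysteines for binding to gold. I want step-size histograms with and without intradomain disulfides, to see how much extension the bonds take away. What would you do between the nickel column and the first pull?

Most people would add hydrogen peroxide and wait. With I65–I70, you can spend three days that way and still be pulling mainly reduced protein, and a fortnight in the fridge won't rescue it. Its buried cysteines respond poorly. Limited access and low thiol reactivity in the core are both possible explanations, but neither is proven. The fix for your constructs is to include copper.

Take the nickel eluate into a buffer with no EDTA, other chelator or reductant, as a routine precaution. Then **add CuCl₂ to 1 mM and hydrogen peroxide to 0.3%, and incubate overnight**. Leave I65–I70 at room temperature, and expect most of its domains to oxidize. Put the I69 polyprotein at 4 °C, where it goes nearly to completion.

Next morning, give both 20 mM TCEP for 30–60 minutes on ice to free the end cysteines for gold. I69 keeps its disulfide through this, though you may sacrifice some bonds in the other domains. Run each sample over a size-exclusion column. Copper and peroxide can damage proteins, so get an intact mass and look for aggregates before using instrument time.

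Clamp at roughly 170 pN and wait long enough for the reduced domains to unfold, or you will bias the histogram. Your yield is the fraction of unfolding steps that are shortened. For I69, look for a shift from about 26 nm to about 6 nm. Late steps around 4 and 17 nm are disulfide rearrangements, so keep them out of that fraction. Don't expect to see a bond between strands F and G, or assume your pairings match those in muscle.

Your reduced controls just need to be freshly purified. With an unrelated protein, I'd first compare no treatment, peroxide, and peroxide with copper, since the recipe's wider reach isn't established. For these two, go straight to copper and start a couple of days before your slot.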